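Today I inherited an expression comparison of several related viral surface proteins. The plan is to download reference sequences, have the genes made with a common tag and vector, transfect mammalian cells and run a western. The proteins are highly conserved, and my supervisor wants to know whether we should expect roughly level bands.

Before answering, I need to know whether those references are right. RefSeq rhesus lymphocryptovirus gH looks intact and well conserved, yet a probable in-frame assembly error near residue 614 costs it a cysteine and much of its expression. Uniform cloning would faithfully preserve a fault like that.

I'll align each protein with an independently sequenced counterpart and its relatives, examine every mismatch, and order whichever version both reads and conservation favour. One gene's history doesn't make all references suspect, so where versions disagree, I'll express both and measure the effect. Until then, I won't promise level bands.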